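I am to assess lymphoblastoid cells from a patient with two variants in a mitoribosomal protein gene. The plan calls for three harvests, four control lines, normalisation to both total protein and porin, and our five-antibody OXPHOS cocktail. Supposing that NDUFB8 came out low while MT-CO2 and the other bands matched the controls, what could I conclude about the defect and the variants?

The first objection would usually be unequal mitochondrial content, but the porin normalisation addresses that.

I am more bothered by going from "this protein is abundant" to "this system works". Abundance can survive a failure in any of the other things that function requires, so that inference errs towards health. I remember that Pseudomonas parB mutants given an extra, working gene can show normal protein on a blot and still fail to share out their chromosomes. No one knows why.

For me, the comforting band would be MT-CO2, and the untested function would be cytochrome c oxidation. I might report isolated complex I deficiency, then argue that a ribosomal variant ought to have done broader damage.

In fibroblasts, even a severe mitoribosomal defect can leave mtDNA-encoded MT-CO2 normal while COX4 and complex IV activity fall. The evidence is sparse, and I can only suspect the same of lymphoblastoid cells. Still, that blot would establish only that NDUFB8 is reduced. Complex IV would remain undetermined, and the pattern would not count against the variants. I'll put nuclear-encoded COX4 on a second membrane and send pellets for respiratory enzyme assays, with a reference range for this cell type. Low activity would establish complex IV deficiency, and I'll write "spared in these cells" only if activity and several subunits are normal.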